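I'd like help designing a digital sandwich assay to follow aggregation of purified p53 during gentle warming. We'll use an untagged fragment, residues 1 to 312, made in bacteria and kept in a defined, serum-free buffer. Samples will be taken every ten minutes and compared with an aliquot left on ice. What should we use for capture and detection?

Anti-mouse antibodies are a familiar source of false signal in these assays, but your buffer contains no blood products to supply them.

With p53, I would also ask whether the unaggregated protein presents an epitope several times over. Natural assemblies can pass for aggregates in a test based on repeated sites, and native dimers and tetramers probably explain the high control readings when one antibody is used twice on plasma. Those assemblies depend on the oligomerisation domain, however, and your fragment ends before that domain begins. It starts out as a monomer, with no full-length p53 present.

The conventional same-antibody sandwich suits you. Capture on DO-1 beads and detect with biotinylated DO-1, whose amino-terminal epitope occurs once in your fragment. A captured monomer has no second site to offer, whereas an aggregate does. Adjust the detector concentration by signal-to-blank ratio, and read each time point against the chilled aliquot.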